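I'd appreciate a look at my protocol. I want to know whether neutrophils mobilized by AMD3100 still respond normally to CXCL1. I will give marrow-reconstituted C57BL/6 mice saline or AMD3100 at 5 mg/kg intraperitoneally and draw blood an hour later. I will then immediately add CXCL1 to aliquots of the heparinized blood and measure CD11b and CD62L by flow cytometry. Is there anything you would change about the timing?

Your timing is fine. The concern with these reagents is injecting them into a mouse at the same time, which quickly kills reconstituted C57BL/6 animals, even wild-type ones. Labs have had differing outcomes with that pairing, so anyone dosing both in vivo should give AMD3100 a 20-minute head start and verify tolerance in a few carefully watched mice. Your CXCL1 goes into a tube, and the animals receive only AMD3100 or saline. An added wait would just let the blood age, which can itself shift both markers.

Have the tubes labeled and the CXCL1 dilutions ready before you bleed. Divide each sample between a buffer control and a short concentration series, and incubate all tubes at 37 °C for the same period. Stop the reaction on ice, stain for Ly6G, CD11b and CD62L, and lyse the red cells. Express each response relative to that mouse's buffer tube, since mobilized cells may start from a different baseline.

Handle both groups identically, and add the CXCL1 straight after each draw, as you planned.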